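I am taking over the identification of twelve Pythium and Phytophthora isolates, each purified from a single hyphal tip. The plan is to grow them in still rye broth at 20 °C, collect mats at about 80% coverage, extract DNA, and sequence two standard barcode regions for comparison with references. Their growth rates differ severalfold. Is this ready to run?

Mixed isolates would be the usual concern, but hyphal-tip purification has addressed that.

I notice that the endpoint relies on visible growth in a limited amount of food. Organisms can look vigorous after one nutrient has gone, and these mats will probably have used nearly all their free amino acids. If I were comparing expression or metabolism, I could mistake their responses to hunger for inherent differences, and would need to stage them by broth measurements.

To mislead me, though, the shortage has to change what I measure. It can alter transcripts and metabolites, but a hungry mat has the same barcode sequences as a well-fed one. Large mats will also give me plenty of material. I will harvest at 80% coverage, blot the tissue, and extract DNA as written.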